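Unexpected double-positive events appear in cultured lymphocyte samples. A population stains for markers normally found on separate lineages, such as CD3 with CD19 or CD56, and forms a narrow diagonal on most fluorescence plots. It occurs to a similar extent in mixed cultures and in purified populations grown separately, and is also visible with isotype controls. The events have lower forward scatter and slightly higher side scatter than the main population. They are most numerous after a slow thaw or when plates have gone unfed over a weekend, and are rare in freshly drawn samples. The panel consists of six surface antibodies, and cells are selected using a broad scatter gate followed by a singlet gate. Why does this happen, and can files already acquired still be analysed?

These are almost certainly dead or dying cells. They bind antibodies nonspecifically and are more autofluorescent, so signals rise together across channels, producing the diagonal even with isotypes. The scatter profile and association with stressed cultures both fit, and a singlet gate won't remove them.

Your existing files are probably usable. Backgate the diagonal onto forward and side scatter, then tighten the gate to exclude it while keeping blasts. Remove the remainder using a mutually exclusive pair such as CD3 and CD19, or an unused detector if autofluorescence separates them. Don't use CD3 with CD56, because some T cells really express both.

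Apply the same strategy throughout, report the fraction excluded and compare results before and after. Major lineage frequencies should be reasonably reliable, but be cautious with rare populations, dim markers and comparisons between samples of very different viability. Repeat anything whose conclusion depends on the gate.

Next time, add a fixable viability dye, typically at 1:1,000 in protein-free PBS for 20 minutes before Fc block and antibodies, or use 7-AAD for unfixed cells. A mixture of live and heat-killed cells sets the gate, and the diagonal should largely vanish from the live fraction. Thawing quickly at 37°C and feeding before weekends will reduce the death itself.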